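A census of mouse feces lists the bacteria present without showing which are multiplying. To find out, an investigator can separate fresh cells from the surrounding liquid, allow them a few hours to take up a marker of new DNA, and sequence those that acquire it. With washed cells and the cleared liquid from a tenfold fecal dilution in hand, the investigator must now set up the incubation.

Mix the fecal supernatant 1:1 with reduced brain heart infusion broth containing hemin. Incubate the cells in it anaerobically with 20 µM EdU, a thymidine analogue, for three hours at 37°C. Supernatant alone seems more natural but gives essentially no labeling, probably because it cannot support replication. The mixture labels about as well as pure broth. Because the evidence comes from healthy mice in one laboratory, run a pure-broth control alongside. Report the result as replication potential in this medium, since it does not measure replication inside the gut.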